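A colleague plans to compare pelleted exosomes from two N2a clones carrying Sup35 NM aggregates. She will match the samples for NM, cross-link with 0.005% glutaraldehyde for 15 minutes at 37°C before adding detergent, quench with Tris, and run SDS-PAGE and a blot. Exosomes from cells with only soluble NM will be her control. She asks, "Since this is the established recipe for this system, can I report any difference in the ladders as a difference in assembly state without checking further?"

Repeat the comparison at equal total protein before making that claim. Samples matched for NM can differ about sixfold in total protein, and the extra protein may consume glutaraldehyde, leaving more monomer and short ladders. Top up the lower-protein sample with NM-free vesicles, then cross-link both at 0.005%, at one lower dose and at one higher dose.

Also sonicate an aliquot of each before cross-linking. Added vesicles do not change how tightly NM is packed, and packing could contribute to the pattern. The distinct NM bands survive sonication.

The rest of the plan is sound. This protocol can reveal marked differences between preparations that look alike by SDD-AGE. With NM, at least part of the difference is probably real, since a filter trap without cross-linker points the same way. Keep the soluble-only exosomes, which give a smear that their lysate does not.

If the patterns converge at equal total protein, attribute the difference to cross-linking efficiency. If it persists across doses and after sonication, report it as qualitative support for different assembly states.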